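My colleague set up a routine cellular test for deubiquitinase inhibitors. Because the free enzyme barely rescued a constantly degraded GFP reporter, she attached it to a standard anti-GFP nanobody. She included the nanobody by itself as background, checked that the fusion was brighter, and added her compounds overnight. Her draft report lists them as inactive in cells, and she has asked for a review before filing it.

The report's conclusion is premature, since nothing shows that switching this enzyme off would dim the cells. When held by a high-affinity nanobody, a deubiquitinase can stabilize its reporter nearly completely without cutting ubiquitin. Physical shielding is a possible explanation, although it is unproven. The nanobody by itself protects less well, which makes her control falsely reassuring.

She should add a catalytically dead fusion. If that is nearly as bright as the active one, no background correction will recover a useful range, and she must reduce the binding affinity. For vhhGFP4, the first choice is R35Q. For another binder, she should screen several single substitutions at the GFP interface.

Each candidate needs testing with active enzyme, dead enzyme and no enzyme, using an mCherry tag to match expression. She should keep the one with the widest active-to-dead separation that still gives strong rescue above the free enzyme. After confirming that a validated inhibitor lowers fluorescence, she can repeat the treatments. Until then, the report should describe the compounds' cellular activity as undetermined.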